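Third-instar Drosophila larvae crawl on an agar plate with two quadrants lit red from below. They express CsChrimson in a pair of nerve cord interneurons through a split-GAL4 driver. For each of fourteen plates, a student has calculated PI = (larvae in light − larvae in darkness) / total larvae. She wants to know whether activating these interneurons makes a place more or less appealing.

Larvae respond to both light and activation, so write expected PI = b + a, where b is background preference and a is activation's effect. Testing against zero assumes b = 0, and extra plates cannot repair that assumption. If b is positive, PI = 0 implies a = −b, which is avoidance.

Limited evidence shows that adult empty split-GAL4 controls can seek red light when empty conventional GAL4 controls do not. Measure larval b using interleaved, identically treated empty split-GAL4 larvae carrying CsChrimson.

Subtraction then estimates a = mean experimental PI − mean control PI, with standard error √(s₁²/n₁ + s₂²/n₂), using each genotype's standard deviation s and plate count n.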